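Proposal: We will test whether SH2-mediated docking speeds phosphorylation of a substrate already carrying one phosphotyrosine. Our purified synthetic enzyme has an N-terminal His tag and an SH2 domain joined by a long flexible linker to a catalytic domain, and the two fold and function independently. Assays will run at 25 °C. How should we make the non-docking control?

Review: Disabling one part of a protein raises the question of what else relies on that part, since any further loss would be counted as lost docking. In Fes, mutating the pocket arginine can perturb the surface through which a still-folded SH2 domain activates the kinase. That is why such mutants need their ligand-free NMR spectra compared with wild type.

The confusion requires an activating contact, however, and your domains work independently. The standard control will do. Replace the conserved pocket arginine, confirm folding by circular dichroism, and verify that phosphopeptide binding is lost. Then compare initial rates at equal enzyme concentrations, and attribute the difference to docking.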